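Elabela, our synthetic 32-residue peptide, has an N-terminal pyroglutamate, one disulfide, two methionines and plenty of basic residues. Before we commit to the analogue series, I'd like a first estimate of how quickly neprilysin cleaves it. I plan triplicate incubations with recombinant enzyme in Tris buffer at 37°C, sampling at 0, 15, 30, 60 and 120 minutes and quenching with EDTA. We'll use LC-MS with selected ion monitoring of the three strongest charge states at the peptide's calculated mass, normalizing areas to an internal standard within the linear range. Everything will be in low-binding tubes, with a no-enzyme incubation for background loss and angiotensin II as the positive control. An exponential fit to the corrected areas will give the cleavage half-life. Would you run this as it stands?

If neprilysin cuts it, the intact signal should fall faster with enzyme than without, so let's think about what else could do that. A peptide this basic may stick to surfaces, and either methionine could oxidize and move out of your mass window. Your tubes help with sticking, but would the no-enzyme incubation oxidize as much as the real one? Only if adding the enzyme changes nothing except proteolysis, and a protein stock can carry other things, perhaps traces of metal or peroxide. Any extra oxidation would make the signal fall faster with enzyme than without, which is the very result you'd read as cleavage.

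You couldn't tell by thinking it through whether that's a small nuisance or the whole signal. What experiments with this peptide suggest, on limited evidence, is that something approaching half can end up oxidized after a couple of hours with neprilysin, with no sign of cutting. The cause isn't settled, and your batch may behave differently, but you could end up designing analogues against a cleavage that hardly happens.

So I wouldn't run it on the calculated mass alone. Add the ions for one and two extra oxygens, and count those peaks together with the unmodified peptide as uncleaved at every time point. Get a full scan at the start and at two hours as well, so you can see where any missing parent has gone. If the combined signal drops and fragments grow, fit your exponential to that. If it merely shifts into the oxidized peaks, there's no cleavage half-life to report.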